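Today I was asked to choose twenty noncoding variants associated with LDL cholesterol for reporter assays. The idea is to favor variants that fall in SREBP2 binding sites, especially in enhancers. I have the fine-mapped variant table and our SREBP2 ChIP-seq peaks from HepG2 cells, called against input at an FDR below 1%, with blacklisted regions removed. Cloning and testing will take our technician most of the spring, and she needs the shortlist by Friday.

I could intersect the two files now, but each choice would only be as good as the peak beneath it. SREBP2 binds accessible DNA. Despite that FDR, a quarter or more of the peaks could be in closed chromatin, where calls seldom validate. Most of those would be distal, just where I am looking for variants.

So the peak list comes first. I'll download DNase-sensitive regions for HepG2 grown under comparable conditions, with primary hepatocytes as a fallback. I'll trim each peak to its strongest 250 bp, retain those directly overlapping a sensitive region, and intersect only these with the variants. The remainder go in a reserve file, since a few may be real.

Before anyone clones, I want to see that the reserve is much poorer in SREBP motifs and active histone marks. The evidence for discarding such peaks is thin, so I'll also request qPCR in two fresh ChIPs on a dozen random regions each from retained peaks, reserve peaks, and open regions lacking peaks. If reserve peaks often reach twofold over negative controls, I'll rethink the cut.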